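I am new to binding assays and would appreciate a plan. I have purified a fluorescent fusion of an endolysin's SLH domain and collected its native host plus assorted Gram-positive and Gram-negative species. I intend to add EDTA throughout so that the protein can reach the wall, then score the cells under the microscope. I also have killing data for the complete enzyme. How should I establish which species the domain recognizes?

Fluorescence reports binding to the surface as you prepared it, and EDTA changes that surface. It exposes deeper material while releasing lipopolysaccharide and disrupting S-layers, so it may take ligands away. Treating everything can therefore make the range look too narrow. The first step below matters most.

1. Reserve an untreated portion of every culture alongside the treated one. Make no exception for species you expect to be negative, because even Gram-negatives without the recognized SLH ligand can be labeled.
2. Use washed cells from exponential growth. Begin with about 0.16 µM fusion in 50 mM Tris-HCl, pH 7.4, adding 10 mM EDTA to the treated portion only. Incubate for one hour at 37°C and wash twice.
3. Include the tag by itself and a binding-site mutant. Try alanine in place of the conserved motif arginine, and confirm that host labeling disappears, since nearby substitutions may leave binding intact.
4. Match fluorescence to phase contrast, ignoring debris and broken cells.
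5. Read each pair together. Signal only in untreated cells is EDTA-sensitive binding and puts the species in the range. Signal in both fits an anchored ligand, though possibly a different one in each. Brighter treated cells suggest masked or occupied sites. Two dark samples mean no detectable binding to that strain, whereas a dark treated sample alone settles nothing.
6. Where EDTA removes signal, pretreat fresh cells, wash, restore divalent cations and then stain. Recovery favors a cation requirement, while continued darkness favors ligand loss.
7. Report killing separately, because the enzyme may kill unlabeled species and spare labeled ones.

Support for this approach is qualitative and comes from a single domain, and the surface ligands remain unidentified. Your pairs will reveal whether your domain behaves similarly. The treated samples remain useful for asking what it binds beneath the outer membrane.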